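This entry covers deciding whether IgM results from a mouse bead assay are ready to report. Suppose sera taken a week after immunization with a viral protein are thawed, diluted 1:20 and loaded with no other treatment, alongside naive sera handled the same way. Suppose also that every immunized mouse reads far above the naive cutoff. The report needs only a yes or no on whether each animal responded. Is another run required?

No repeat is needed. Complement in unheated mouse serum can hide weak IgM in bead assays, which matters for negative calls and response timing. For such work, heat sera and negatives at 56°C for 30 minutes and test at 1:20, checking against your usual preparation because results differ between labs.

Here, every animal is clearly positive against matching negatives, and only that call is wanted. Suppression lowers signals and does not create positives, so it cannot account for these readings. Report all the mice as responders.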